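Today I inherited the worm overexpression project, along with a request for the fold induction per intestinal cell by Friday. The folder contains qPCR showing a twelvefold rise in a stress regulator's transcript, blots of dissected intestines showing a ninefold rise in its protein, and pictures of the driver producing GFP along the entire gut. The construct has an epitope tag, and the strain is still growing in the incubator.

I want protein, so nine is my starting number. But nine in which cells? Both assays blend whole intestines, and the pictures show a different protein. Nothing here excludes a few cells holding all the extra regulator. I know of too little evidence to guess how likely that is, so I need to stain the tag.

I'll dissect induced and uninduced worms, copying the blot's age and treatment. DAPI will give me my denominator, including dark cells. I'll subtract background and expose for the brightest cell.

If everything rises together, I can report about nine. If not, the uninduced guts set my cutoff, and I count the responding fraction f per worm. Taking cells as comparable and negatives as unchanged, I get R = 1 + 8/f. A third responding would make that 25, a very different answer.

Then I'll resample replicates, nudge the cutoff and see whether the brightness supports R. Any modeling gets two populations. If the stain fails, Friday's answer is a ninefold gut average with scenarios for f.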